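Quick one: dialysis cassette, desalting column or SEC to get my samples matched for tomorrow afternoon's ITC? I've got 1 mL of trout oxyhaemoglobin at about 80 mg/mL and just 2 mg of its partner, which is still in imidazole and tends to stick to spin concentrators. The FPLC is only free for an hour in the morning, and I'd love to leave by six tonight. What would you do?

I'd dialyse both overnight, in separate cassettes in the same beaker. That gives an excellent buffer match with little dilution, so you can avoid both the concentrator and the FPLC.

1. Make 4 L of cold buffer that the partner tolerates. For trout Hb, I'd use something like 20 mM HEPES, 150 mM NaCl at pH 7.8 to 8, since the Root-effect component loses oxygen at lower pH and acid speeds oxidation. Add fresh 1 mM β-mercaptoethanol (70 µL neat per litre). Without it, oxyHb as concentrated as yours can lose binding overnight even at 4 °C, probably through oxidative damage, though that isn't established for trout Hb.

2. Load the cassettes by about three, using a cutoff well below the partner's mass, and stir in 2 L at 4 °C. Your Hb is about 5 mM haem, so dialyse half and flash-freeze the rest as a backup in case the trace is flat. If the partner needs disulphides, dialyse it alone without reductant and gel-filter freshly thawed Hb into the dialysate in your morning slot.

3. Change to the other 2 L at half past five and go home.

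4. In the morning, recover both and spin for ten minutes in a cold microfuge. Filter and save 50 mL of the final dialysate for dilutions, rinses and the Hb-into-buffer blank.

5. Measure both concentrations afterwards, as imidazole can distort A280, and check the Hb for a met band at 630 nm.

Put the partner in the cell, starting around 10 to 20 µM, with Hb at roughly ten times that in binding sites. Check tonight that the partner is comfortably above this, and hold some back in case it precipitates as the imidazole leaves.

If it does, or you already know it dislikes overnight dialysis, use a desalting column equilibrated in the dialysate tomorrow. A spin format barely dilutes it, whereas a gravity column costs you about 1.4-fold or more. I'd only choose SEC for the partner if you need to remove aggregates, since an hour is tight and you'd probably have to reconcentrate.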